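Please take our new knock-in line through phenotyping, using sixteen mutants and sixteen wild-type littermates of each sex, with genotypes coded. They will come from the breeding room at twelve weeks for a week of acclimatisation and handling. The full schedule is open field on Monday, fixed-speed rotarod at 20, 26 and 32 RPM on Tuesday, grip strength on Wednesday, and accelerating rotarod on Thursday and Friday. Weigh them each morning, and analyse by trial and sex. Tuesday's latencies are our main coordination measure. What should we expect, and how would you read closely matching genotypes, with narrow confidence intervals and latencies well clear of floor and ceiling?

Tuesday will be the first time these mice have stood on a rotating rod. Could anything that happens before that session make impaired mutants look normal? Earlier rod practice might let them compensate, but these mice come from the breeding room and meet only handling and an open field beforehand. Grip testing and the accelerating sessions follow the main measure, so they can neither tire nor train the animals for it. Novices might all fall immediately, but latencies well clear of floor and ceiling would show that the task had room to separate the groups.

I expect earlier falls at higher speeds and some improvement across trials. I can't predict the mutation's effect, although impaired coordination should shorten mutant latencies. The planned weights and analysis by trial and sex will show whether body size or pooling might be hiding a difference.

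I'll run the schedule as written. If the genotypes match as described, I'll report no detectable fixed-speed coordination deficit at about thirteen weeks at these speeds, giving the confidence limits to show how large a difference remains plausible.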